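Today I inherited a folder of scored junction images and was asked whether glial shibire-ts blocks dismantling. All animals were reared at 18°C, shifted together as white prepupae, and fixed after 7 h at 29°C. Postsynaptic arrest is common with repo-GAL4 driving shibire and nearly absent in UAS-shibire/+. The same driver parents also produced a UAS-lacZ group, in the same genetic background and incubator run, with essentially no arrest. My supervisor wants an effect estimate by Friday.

I first need to decide whether UAS-shibire/+ is a fair reference. It would mislead me if the repo-GAL4 stock stalled dismantling on its own, as it sometimes can. In that case I would see arrest in driver-carrying animals whatever they expressed. The lacZ animals carry this very driver under matched conditions, and their junctions come apart. That rules out an appreciable driver baseline here, so I will use the planned comparison.

I will confirm that the scores refer to muscle 4 in A3 and that arrest meant continuous Dlg around boutons with no filopodia. Then I will take the arrested fraction in the shibire group and subtract the UAS-only fraction. Some junctions share a pupa, so I will bootstrap by animal for the interval. The lacZ counts will appear alongside, and the presynaptic scores will get their own table.

After checking the staging records for general delay, I can send the estimate on Friday. I will describe it as arrest caused by glial shibire expression, without claiming that glia engulf the junction.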